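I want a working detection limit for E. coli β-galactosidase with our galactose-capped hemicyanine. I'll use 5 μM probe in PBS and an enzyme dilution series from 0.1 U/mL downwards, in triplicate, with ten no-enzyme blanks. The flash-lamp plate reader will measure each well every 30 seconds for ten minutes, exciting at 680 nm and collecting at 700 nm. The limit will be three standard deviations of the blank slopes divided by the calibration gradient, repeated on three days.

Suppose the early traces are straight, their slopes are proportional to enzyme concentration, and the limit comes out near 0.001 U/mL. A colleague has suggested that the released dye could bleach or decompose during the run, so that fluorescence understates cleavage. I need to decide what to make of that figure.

Bleaching depends on the light dose. Each well receives about 21 readings, each comprising perhaps tens of microsecond-scale flashes, so total illumination is roughly milliseconds. That is unlikely to destroy an appreciable fraction of the dye. Chemical decomposition would need a half-life of around half an hour to lower the ten-minute signal by even 10%, whereas these dyes generally last much longer in plain PBS. Substantial loss would also bend the traces towards a plateau, and they are straight. Moreover, the calibration relates fluorescence slope directly to enzyme concentration, so any constant fractional loss is already included in the limit.

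Probe depletion is the other competing rate. At roughly 500 U/mg, 0.1 U/mL corresponds to about 2 nM active sites. An illustrative catalytic efficiency of 10⁵ to 10⁶ M⁻¹ s⁻¹ would consume around 10 to 70% of the probe in ten minutes, so the highest standards could curve late. At 0.001 U/mL, consumption would be only about 0.1 to 1%, or 5 to 50 nM product. Straight early traces with proportional slopes show that depletion is not distorting the fitted region.

The figure therefore stands as a working detection limit of about 0.001 U/mL for this enzyme, buffer, temperature and reader, with no correction for dye loss. It should be reported with the fitting window, the supplier's unit definition and the spread across the three days. Reliable quantification begins roughly threefold higher, near 0.003 U/mL. Reading free dye on the same schedule would answer the colleague directly, but the limit does not depend on it.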